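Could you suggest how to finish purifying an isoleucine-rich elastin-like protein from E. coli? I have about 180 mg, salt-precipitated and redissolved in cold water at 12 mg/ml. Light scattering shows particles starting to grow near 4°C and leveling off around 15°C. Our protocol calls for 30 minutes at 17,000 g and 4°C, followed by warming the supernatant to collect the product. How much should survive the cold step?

Most people would first add urea, expecting such a hydrophobic protein to pellet completely. However, 4 M urea can push the transition above 50°C, defeating your warm collection step. Your protein is only beginning to aggregate at 4°C, so most should stay in the supernatant in plain water.

Shorten the spin instead, because losses grow with time in the rotor. Provisionally expect about 65% recovery after 30 minutes, or roughly 115 mg, and 80% after a brief spin, or roughly 145 mg. These estimates rest on one construct, so check yours.

Spin aliquots for 2, 5, 10 and 30 minutes, and take their temperatures afterward. Quantify your protein in both fractions by gel densitometry, correcting for dilution and volume. Loss equals pellet protein divided by the sum of both fractions, and supernatant mass equals 180 mg × (1 − loss).

Use the shortest time that clears contaminants. Then leave the supernatant at room temperature for 30 minutes and collect the product by spinning for 20 minutes at 25°C.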